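When opposing contributions share one number, dear student, they can erase each other. Think of bacteria whose growth is followed by their heat. An additive may lift their top growth rate while weakening their apparent affinity for food. The initial rate depends on both, so it scarcely shifts, and the additive passes as harmless.

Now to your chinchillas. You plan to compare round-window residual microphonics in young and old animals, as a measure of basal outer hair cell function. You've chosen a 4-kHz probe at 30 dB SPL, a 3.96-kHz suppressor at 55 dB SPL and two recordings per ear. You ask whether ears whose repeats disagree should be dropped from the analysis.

Your residual also contains opposing terms. It comes from cells at the probe's peak, where phase changes so steeply that one cell's current undoes another's. Expect it to lie about 18 dB below the probe-alone microphonic. Noise could then spoil the repeats, and you would preferentially drop the weakest ears, understating any effect of age.

The microbiologist can separate the terms by curve fitting, but you must act before recording. Move the suppressor to 8.4 kHz, where the probe-driven currents add and the residual is only about 8 dB down. Estimate noise from half the difference between repeats. Average enough to clear it by 6 dB, and look for agreement within about 5 dB. Then report your comparison as a test of the 8.4-kHz place.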